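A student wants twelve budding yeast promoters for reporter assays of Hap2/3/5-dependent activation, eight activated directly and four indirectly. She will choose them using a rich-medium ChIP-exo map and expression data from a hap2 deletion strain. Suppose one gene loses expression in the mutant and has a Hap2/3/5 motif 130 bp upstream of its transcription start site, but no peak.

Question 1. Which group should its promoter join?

Keep it as a candidate for the direct group. ChIP-exo can overlook about a third of occupied Hap2/3/5 sites, and genes there depend on the complex about as often as genes with both a peak and a footprint.

Question 2. What should she check before cloning?

She should count how many independently established targets her map recovers, since high recovery makes an absence more telling. She should then seek the missed targets and this promoter in another high-quality ChIP dataset. That can recover most misses, although a second blank would not rule out binding.

Question 3. Why would an occupied site give no peak?

The cause is unsettled. Hap2/3/5 misses can cluster near start sites, prompting the guess that initiation machinery hides epitopes or hinders crosslinking. Limited sensitivity or peak calling could also be responsible. Whatever the cause, she should leave this promoter out of the indirect group for now. If it and known targets stay missing across datasets, she should compare reporters with intact and mutated motifs before assigning it.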